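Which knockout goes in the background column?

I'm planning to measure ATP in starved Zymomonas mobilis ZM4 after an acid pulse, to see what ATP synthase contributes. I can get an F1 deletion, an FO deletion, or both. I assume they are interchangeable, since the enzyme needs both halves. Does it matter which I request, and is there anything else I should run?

Request both, because they behave differently in starved ZM4. The FO deletion still raises its ATP after either acid or glucose. The F1 deletion stays flat after acid, but its fold rise is weak even with glucose, which bypasses the synthase, so it's a questionable zero.

Alongside the acid run, feed glucose to an identically starved portion of each strain, wild type included. Compare absolute ATP per biomass before and after. Rising less and ending lower than wild type signals an impaired blank. Delete the background column and graph all three strains as measured.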